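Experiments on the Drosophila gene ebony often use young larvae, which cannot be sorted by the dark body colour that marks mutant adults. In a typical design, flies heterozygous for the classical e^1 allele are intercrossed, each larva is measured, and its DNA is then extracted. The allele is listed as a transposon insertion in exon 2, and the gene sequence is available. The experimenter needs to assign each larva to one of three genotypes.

Choose the allele before designing primers. The annotated insertion should enlarge or abolish a product spanning it, yet e^1 stocks can give a wild-type-sized band. A flanking assay would then call every larva wild type, misclassifying about three quarters. Adding a transposon primer does not help, because homozygotes keep that band.

For simple loss of function, use e^11, which carries a deletion of about 500 bp.

1. Locate the deletion by comparing overlapping amplicons from mutant and wild-type adults, and sequence the shortened product.
2. Place primers outside both breakpoints. A wild-type product of length L becomes roughly L − 500 bp.
3. Confirm that single known heterozygotes show both bands, since the shorter can dominate, and that intercross offspring approach 1:2:1.
4. Verify loss by western blot if needed. Ebony protein is undetectable in e^11, although its mRNA can be elevated.

Results differ between laboratories, so test your own e^1 stock by amplifying across the site in dark homozygous adults. A wild-type-sized band rules out the assay, but does not mean the allele is functional.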